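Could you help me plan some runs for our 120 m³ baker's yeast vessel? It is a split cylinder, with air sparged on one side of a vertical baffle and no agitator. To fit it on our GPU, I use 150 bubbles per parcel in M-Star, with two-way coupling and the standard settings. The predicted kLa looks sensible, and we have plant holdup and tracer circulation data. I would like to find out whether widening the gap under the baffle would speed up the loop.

Check the third-law coupling exponent, n, before changing the baffle. Parcels of N bubbles transmit a fraction N^(n−1) of their force. M-Star has defaulted to 0.5, which leaves you about 8% and could cut velocity by more than half relative to individual tracking. Longer bubble retention keeps kLa looking sensible.

First, set n = 1 in a scaled-down vessel and compare mean velocity, holdup and kLa individually against N = 1.

Next, try full scale with the smallest parcels you can afford. Concentrated forces may destabilize this run, so watch for an erratic surface or gas fractions exceeding one. If necessary, try n = 0.9, remembering that at N = 150 it passes on only about 60% of the force.

If you stay below 1, run several parcel sizes and fit U = U₁N^β. The value U₁ estimates the individual-bubble velocity, but the extrapolation may be very uncertain.

Finally, test N and n together against your plant data, since a reduced exponent may mimic real swarm effects. Then compare the baffle gaps.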